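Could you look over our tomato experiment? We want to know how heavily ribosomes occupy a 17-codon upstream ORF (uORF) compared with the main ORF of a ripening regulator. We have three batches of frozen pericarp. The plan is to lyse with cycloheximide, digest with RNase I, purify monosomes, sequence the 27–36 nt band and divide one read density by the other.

Widen your gel slice to about 20–38 nt. Ribosomes with a vacant A-site leave footprints of about 21–25 nt, even with cycloheximide. These can be enriched near start codons and, on one lab's evidence, at stops and in 5′ leaders. Your whole uORF lies in such territory, so the planned band would probably understate its relative occupancy, though perhaps only slightly.

Short footprints are usually a minority but can reach about half, and findings are mixed between labs, so check in tomato:

1. Plot both read ends around stop codons for each length. Short and long classes should share 5′ ends and differ by about 8–12 nt at their 3′ ends.
2. Confirm that short reads are periodic. Normalize each class separately and look for short-read enrichment at starts, early codons and stops.
3. Report per-codon densities and the uORF-to-main-ORF ratio for short, long and combined reads. The gap between the last two ratios measures your bias.

Also titrate RNase I to retain a disome peak, and analyze its 50–75 nt fragments separately, because ribosomes can queue at uORF stops.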